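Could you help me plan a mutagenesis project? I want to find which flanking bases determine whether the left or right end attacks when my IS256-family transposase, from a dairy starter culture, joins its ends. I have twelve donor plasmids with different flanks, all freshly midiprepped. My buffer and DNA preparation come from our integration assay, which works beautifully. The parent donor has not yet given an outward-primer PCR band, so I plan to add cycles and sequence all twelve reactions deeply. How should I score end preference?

Each informative read comes from one end attacking beside the other and capturing a short spacer from that flank. Scoring therefore depends on getting joining to happen, and your supercoiled midipreps may prevent it. These enzymes can favor supercoiled DNA as an integration target yet join ends detectably only on linear donor. Extra cycles and reads could merely collect artifacts.

First, cut the parent plasmid once in the backbone, away from the ends and flanks, before it meets the protein. Make this your main reaction, with equal uncut plasmid beside it. Use submicromolar enzyme and include one-ended and no-protein controls. Linearize the uncut sample after stopping, then amplify. This comparison matters because the evidence comes from a single enzyme and donor.

Clone the band and screen a few dozen colonies, since many may not be junctions. Once linear donor works, precut all twelve variants identically, checking that each has distinguishable flanks. A spacer matching the left flank means that the right end attacked. Report right-end preference as left-flank spacers divided by all assignable junctions.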